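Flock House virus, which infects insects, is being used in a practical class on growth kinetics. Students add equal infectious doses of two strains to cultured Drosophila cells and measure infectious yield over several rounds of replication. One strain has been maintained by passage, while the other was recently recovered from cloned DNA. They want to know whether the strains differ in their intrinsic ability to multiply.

Suppose each infectious unit comes with r uncounted interfering particles. At m infectious units per cell, these land randomly, averaging rm per cell. The Poisson chance of receiving none is exp(−rm), so 1 − exp(−rm) of initially infected cells receive some. For an illustrative r of 10, that is about 1%, 10% and 63% at m = 0.001, 0.01 and 0.1. Thus even 0.01 can penalize a passaged stock.

Run all three doses, judging primarily at 0.001. A shortfall found only above it probably comes from the stock. Because r is unknown, verify with an independent preparation.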